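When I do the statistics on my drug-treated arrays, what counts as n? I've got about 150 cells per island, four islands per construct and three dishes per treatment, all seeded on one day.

Your n is three dishes per treatment, assuming each dish was dosed separately. Cells and islands share that dose, so they are subsamples. Because everything was seeded on one day, you have only one independent experiment.

1. Summarise the cells within each island, then average the four islands to give one value per construct per dish.
2. Compare treatments using those values, with a t-test or ANOVA, and correct for testing multiple constructs.
3. Repeat on at least two more seeding days, including vehicle each time. Then compare daily means paired by day, or use a mixed model accounting for day and dish.

For now, plot the dish values and report "three dishes per treatment from one experiment". Extra days will help much more than extra cells.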